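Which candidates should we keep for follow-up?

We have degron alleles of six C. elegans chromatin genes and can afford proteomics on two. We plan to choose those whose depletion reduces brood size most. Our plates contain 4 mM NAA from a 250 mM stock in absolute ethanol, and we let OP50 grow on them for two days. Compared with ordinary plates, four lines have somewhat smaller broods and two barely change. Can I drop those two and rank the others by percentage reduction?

I would hold off, because both the modest effects and the negatives could depend on your plates.

Brood size responds to food. People often choose NAA to avoid the poor bacterial growth seen with 4 mM IAA, but ethanol-dissolved NAA also tends to support less growth than its water-dissolved potassium salt, K-NAA. This rests on slim evidence, and whether the acid or the ethanol is responsible is unknown. Separately, a target can give a strong phenotype on one auxin and a weak one on another. Neither K-NAA nor IAA is always better, so try both before discarding a gene.

1. Make 250 mM K-NAA in water and refrigerate it at 4°C. Once the agar cools to about 50°C, add 4 mL per liter for 1 mM, or 16 mL for 4 mM. Ordinary plates are its control.
2. Pour IAA plates with their own ethanol controls. Multiply the stock's ethanol percentage by the final auxin concentration and divide by the stock concentration. Your present recipe gives 100 × 4 / 250 = 1.6%, which your controls lack entirely.
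3. Seed every plate type equally and compare the lawns before adding worms. Include K-NAA with matched ethanol to distinguish solvent from form. If growth differs, reduce the dose, use the salt or provide equal portions of concentrated bacteria.
4. Begin at 1 mM and, if your tags are fluorescent, image at 0, 30, 60 and 120 minutes. Divide background-corrected signal in the relevant cells by the untreated mean, since gut autofluorescence distorts whole-worm readings. Go higher only if too much protein remains.
5. Compare untreated lines with and without TIR1, which can remove some target on its own.
6. Count broods for all six lines and an untagged strain on both auxins and their controls.

Then choose your two from the effects that exceed those in untagged animals.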